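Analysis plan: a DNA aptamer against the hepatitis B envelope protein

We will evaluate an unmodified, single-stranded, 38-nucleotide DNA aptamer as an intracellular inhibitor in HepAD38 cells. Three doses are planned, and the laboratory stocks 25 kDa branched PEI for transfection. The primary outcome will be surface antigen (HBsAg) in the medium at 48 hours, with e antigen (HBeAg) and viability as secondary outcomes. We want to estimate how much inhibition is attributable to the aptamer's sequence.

The customary analysis would compare aptamer wells with carrier-only wells and treat steady HBeAg and viability as evidence of selectivity. Here, an inert aptamer would pass that test. In HepAD38 cells, branched PEI complexed with unmodified, non-targeting DNA of 30–40 nucleotides lowers measured HBsAg by about half while sparing both secondary outcomes. Free DNA, PEI by itself and PEI carrying a plasmid do not lower HBsAg, so adding those controls would only make the false result more convincing.

1. We will deliver the aptamer with X-tremeGENE 9, or with One-step DNA Transfecter if that is easier to obtain. Both carry short single-stranded DNA into these cells without the sequence-independent drop. This is the most consequential choice in the design.

2. Each aptamer dose will be paired with an unmodified, single-stranded, non-targeting 38-mer at the same dose and ratio to carrier. Carrier-only wells will share the plate.

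3. At 48 hours, we will collect medium from all wells and assay it together.

4. We will first compare the non-targeting wells with the carrier-only wells. A drop will be reported as a sequence-independent component of the readout.

5. At each dose, percent inhibition will be calculated as 100 × (1 − HBsAg with aptamer ÷ HBsAg with non-targeting DNA).

6. HBeAg and viability will be reported separately and will not be used to argue for sequence specificity.

Should branched PEI prove unavoidable, we will try the matched non-targeting PEI complex first as the denominator, using step 4 to measure its own effect. That is a fallback, because it is not established that this baseline recovers true inhibition. Simply using less DNA may not remove the background at this length.

We will therefore order the replacement carrier and the control 38-mer before seeding any plates.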